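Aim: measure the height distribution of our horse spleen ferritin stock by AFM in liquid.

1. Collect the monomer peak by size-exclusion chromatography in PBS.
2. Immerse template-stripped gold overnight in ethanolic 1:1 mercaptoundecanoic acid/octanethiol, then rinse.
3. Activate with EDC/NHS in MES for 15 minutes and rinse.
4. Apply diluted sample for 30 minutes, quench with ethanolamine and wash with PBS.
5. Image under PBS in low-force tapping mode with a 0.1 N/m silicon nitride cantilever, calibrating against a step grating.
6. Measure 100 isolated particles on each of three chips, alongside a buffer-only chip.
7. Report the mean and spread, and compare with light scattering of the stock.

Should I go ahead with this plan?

Ferritin is a sturdy protein shell roughly 12 nm across, so we should ask whether anything here could flatten it, bury it or select an unrepresentative population. Size exclusion deliberately removes oligomers, which makes our result the height distribution of the stock's monomers. Light scattering of the unfractionated stock may read larger because it weights aggregates heavily and measures hydrodynamic size, but that difference is expected.

On the surface, octanethiol adds hydrophobic character that could unfold a delicate protein. However, it is shorter than the acid thiol, so the coupling groups stand above it, and ferritin's tightly packed cage should tolerate the contact. Any patchiness in the monolayer should contribute only a few tenths of a nanometre, as a rough estimate. We measure from the top of that layer, so its thickness drops out.

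EDC could cross-link ferritin molecules, and ethanol or acidic MES could disturb them, but all are rinsed away before the protein arrives. PBS contains no competing amines and keeps us well above the pH at which the cage dissociates. Ethanolamine caps the remaining esters, and its usual mildly alkaline conditions neither open the shell nor dissolve the iron core. Coupling occurs through exterior lysines, so it is unlikely to select strongly for iron content.

The tip is our other contact with the sample. It broadens particles sideways, but that leaves the height of an isolated particle essentially intact. Compression could lower the readings slightly, although a soft cantilever at low force is appropriate for so stiff a shell. PBS screens electrostatic forces to within roughly a nanometre, covalent attachment resists dragging, and the buffer-only chip will reveal debris that could pass for protein.

I see no remaining risk that warrants changing the method, and I am fairly confident it will give a sound monomer height distribution. Go ahead as planned.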